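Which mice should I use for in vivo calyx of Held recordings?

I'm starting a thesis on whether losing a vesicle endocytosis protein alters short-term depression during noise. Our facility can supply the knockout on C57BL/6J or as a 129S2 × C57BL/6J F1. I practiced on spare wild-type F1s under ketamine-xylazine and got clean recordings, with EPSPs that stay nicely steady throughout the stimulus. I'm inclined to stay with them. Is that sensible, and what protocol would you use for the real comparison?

Go with C57BL/6J. Those steady EPSPs are a reason to worry, and your practice files can show you why. Count the spikes before each stimulus, and you will probably find something like 60 per second. In C57BL/6J, rates in the low twenties are more typical.

All that background activity is thought to wear the synapse down in advance. When you normalize to a baseline that is already low, the noise seems to do almost nothing. You are left with little depression for a knockout to change and almost no recovery curve to fit.

Here is how I would run it.

1. Use littermates on the pure background, between 30 and 60 days old. The strain loses high-frequency hearing as it ages, so screen with auditory brainstem responses.
2. Get a spontaneous rate for each neuron. Those under 20 Hz tell you most, but they make up only a third to a half of cells, so breed enough mice.
3. Use 4 s sweeps containing a 400 ms broadband burst at 80 dB SPL and a recovery probe burst 40–1280 ms later. Firing should level off near 150 Hz.
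4. Read strength from the maximum of the EPSP's rising slope. Peak amplitude is contaminated by the action potential.
5. Calculate mean strength in the first burst's last 50 ms over mean strength before the sound.
6. Make a scatterplot of this value versus spontaneous rate, and do separate genotype comparisons under and over 20 Hz. Lumping them lets busy cells water down the effect.
7. Check that resting and evoked rates match across genotypes. A knockout that simply fires faster at rest can look resistant to depression.

The strain difference hasn't been widely tested, so look at your early controls. You want about a 40% drop in quiet cells and a recovery constant near 200 ms. The F1s are still fine for studying transmission failures.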